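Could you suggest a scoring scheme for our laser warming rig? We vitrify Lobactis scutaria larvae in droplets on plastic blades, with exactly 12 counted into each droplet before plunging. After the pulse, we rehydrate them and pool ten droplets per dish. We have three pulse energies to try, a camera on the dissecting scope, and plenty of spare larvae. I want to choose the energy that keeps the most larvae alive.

Measure the swimmers as well as counting them. Vitrified coral larvae can apparently crack into pieces that look and swim like small, normal larvae. A pulse that breaks more larvae could therefore earn the best score, despite your exact loading counts.

1. Set aside untreated and cryoprotectant-only siblings of the same age.
2. Film at 24 hours after warming. Count only normally shaped bodies swimming forward, leaving out spinners and ragged pieces.
3. Photograph about 100 randomly chosen swimmers per energy and per control, with a stage micrometer.
4. Fit ellipses and calculate V = (4/3)πb²c, where b is half the long axis and c is half the short axis.
5. Report swimmers per larva loaded beside each energy's median volume divided by the untreated median.

Do not judge size by eye, since a body with one third the volume is still about 70% as long. If warmed swimmers are much smaller than both controls, their count gives only an upper bound on survival and cannot pick the winning energy. The evidence for breakage is limited and comes from meshes, so let these measurements tell you whether it happens in your droplets.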